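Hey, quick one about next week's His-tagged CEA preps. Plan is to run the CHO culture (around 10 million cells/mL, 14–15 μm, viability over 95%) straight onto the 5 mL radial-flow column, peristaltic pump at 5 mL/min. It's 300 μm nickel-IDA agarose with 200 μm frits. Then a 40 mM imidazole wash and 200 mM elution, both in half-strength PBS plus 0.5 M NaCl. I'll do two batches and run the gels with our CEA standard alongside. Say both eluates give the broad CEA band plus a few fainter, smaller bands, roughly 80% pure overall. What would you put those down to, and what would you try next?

With whole culture going onto the column, I'd first consider whether cells are being trapped or broken and spilling their contents. The gaps between 300 μm beads are roughly 45 μm at their narrowest, about three cell diameters, and the frits are wider still, so single cells should pass through. At 5 mL/min the shear in the bed is low, and one pass through a peristaltic pump should do little damage. Substantial lysis would need something like heavy clumping, which you'd notice as rising pressure or poor cell recovery and viability in the flow-through.

The smaller bands could also be CEA fragments that retain the tag, or underglycosylated forms. But heavily glycosylated CEA is fairly resistant to proteases, and a culture above 95% viability gives little reason to expect extensive clipping. Glycan variation mostly accounts for the breadth of the main band, and fragments carrying those glycans would tend to look diffuse too.

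That leaves the usual source. CHO medium contains host proteins even when the cells are healthy, and some have enough exposed histidines to stay on nickel-IDA through a 40 mM wash. Around 80% purity is a normal result for one capture step, including from clarified feed.

So I'd put the bands down mainly to co-purifying CHO proteins, especially if they're sharp and absent from your standard. Run anti-CEA and anti-His blots: bands negative for both support that reading, while positive ones point to CEA-derived material. Then try a longer wash and an imidazole gradient or steps from 40 to 200 mM, watching for early loss of CEA. If you need higher purity, add size exclusion on Superdex 200 or similar, which should separate CEA, at roughly 180 kDa, from most smaller contaminants. I wouldn't change the direct loading on this evidence.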